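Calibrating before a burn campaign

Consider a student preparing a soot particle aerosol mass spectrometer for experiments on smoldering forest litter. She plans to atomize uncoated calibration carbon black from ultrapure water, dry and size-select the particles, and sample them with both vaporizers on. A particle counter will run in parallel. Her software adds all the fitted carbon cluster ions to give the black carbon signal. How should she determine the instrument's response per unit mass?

The upper limit of the cluster sum matters in fresh laboratory smoke from smoldering duff or damp, compacted pine litter. There, C₅⁺ and larger ions account for close to 90% of apparent black carbon, and the ratio of black carbon to organic aerosol exceeds thermal-optical values unless the sum stops at C₄⁺. The excess is thought to come from laser charring of organics, although overlapping organic peaks might also produce it.

The student's particles, however, are uncoated carbon black. They carry essentially no organics to char or to overlap the cluster peaks. Any larger clusters come from the standard itself, so the ordinary calibration applies.

1. Check that the particle beam is aligned with the laser, and record the laser settings and inlet flow.
2. Sample filtered air to measure the background at the carbon cluster peaks.
3. Select a size that the inlet transmits well, such as a mobility diameter of 300 nm. Obtain the mass per particle from a mass analyzer or from the material's effective density, allowing for multiply charged particles.
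4. Supply several steady concentrations, recording spectra and particle counts together at each level.
5. Multiply number concentration by mass per particle to obtain the delivered mass concentration.
6. Sum all fitted carbon clusters, subtract the background, and plot the result against delivered mass concentration. The slope is the response factor at that inlet flow.
7. Confirm that the plot is linear with an intercept near zero, and repeat one level to check for drift.

She should save the individual peak signals and note which ions entered the sum, since a response factor belongs to the set of ions used to obtain it. For this calibration, she should leave the software as it is and use the slope from the full cluster sum.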